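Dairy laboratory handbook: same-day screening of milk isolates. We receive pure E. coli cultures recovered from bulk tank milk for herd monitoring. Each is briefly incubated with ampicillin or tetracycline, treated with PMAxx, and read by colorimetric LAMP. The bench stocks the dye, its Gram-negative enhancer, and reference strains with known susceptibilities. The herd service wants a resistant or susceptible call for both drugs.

Decide whether to use the enhancer separately for each drug. After ampicillin, it can silence resistant cells and make them look susceptible. Live and heat-killed controls will still pass, because drug-free cells tolerate it.

1. Prepare known resistant and susceptible strains, with and without drug. Divide each among no dye, dye alone, and dye plus 1× enhancer. Add heat-killed and no-template controls. The exposed resistant strain matters most, since it reveals dye entering survivors.
2. Incubate roughly 10^7 CFU/mL for 30 minutes at 37°C in a final 16 µg/mL ampicillin or 8 µg/mL tetracycline, giving the drug time to act.
3. Give the dye tubes 25 µM PMAxx for 10 minutes in darkness, then illuminate for 10 minutes on ice. This blocks amplification from permeable cells, whether dead or alive.
4. Convert absorbances to (sample − blank)/(no-template control − blank). To exclude background, score as positive only values above the no-template mean plus two standard deviations on that scale.
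5. Adopt the condition that leaves exposed resistant cells near the live signal and turns susceptible cells negative. Expect dye alone for ampicillin. Expect tetracycline to need enhancer, as susceptible cells can otherwise look resistant.
6. Verify by qPCR, which gives a graded reading: ΔCt = Ct with dye − Ct without dye. Exposed resistant cells should match live controls, and susceptible cells should give larger values.
7. Carry both exposed reference strains in every run to catch errors in either direction. If either fails, or an ampicillin signal vanishes under unvalidated enhancer conditions, enter "indeterminate," repeat under corrected conditions, and confirm by broth microdilution.

The evidence for these settings is thin, and wrong calls remain possible. Report results as presumptive until checked against microdilution on our own isolates. The procedure is not established for other drugs or species, or for the mixed, sparse populations in milk itself.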